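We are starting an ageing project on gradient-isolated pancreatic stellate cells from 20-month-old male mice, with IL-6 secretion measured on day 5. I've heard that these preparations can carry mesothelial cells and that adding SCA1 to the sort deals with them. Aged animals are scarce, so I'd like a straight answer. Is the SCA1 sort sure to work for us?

No, it isn't certain in aged males, but it is the first thing to try. In young female C57BL/6J mice, unpassaged modified Apte cultures contain mesothelial cells at about day 5, and SCA1 sorting is a workable way to select against them. Both the mesothelial content and the performance of the sort are unsettled in animals like yours, so plan for a mixture.

Your decisive check is a GPM6A count on the sorted cells on assay day. EPCAM and CD45 cannot substitute, because mesothelium generally lacks them, and Fabp4, Pdpn and Pdgfra transcripts appear in both populations.

1. Reserve part of your first isolate unsorted for comparison.
2. Put the rest on ice for 5 minutes, then stain with anti-SCA1-PE and anti-F4/80-PECy5.
3. Read retinoid in the indo-1 violet channel, and collect retinoid-positive cells that lack F4/80 and carry SCA1.
4. Culture both portions in DMEM/F12 with 10% FCS and 1% antibiotics, using 5.0 × 10^5 cells per 35 mm dish and an aliquot of each on chamber slides. Renew the medium on days 2 and 4, and do not passage.
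5. When you collect medium on day 5, fix the slides in 4% paraformaldehyde (15 minutes) and permeabilize in 0.4% Triton X-100 (5 minutes).
6. Stain them and a mesothelial positive control for GPM6A and SCA1 overnight at 4°C. Apply secondaries at room temperature for 2 hours.
7. Score GPM6A-positive mesothelial cells and SCA1-positive fibroblasts against all nuclei. Should you also sequence single cells, the corresponding markers are Msln and Upk1b versus Sca1 and Dpt.

Sorting may activate the cells, so put your young controls through the same procedure.

If the sort carries over to your mice, expect mostly SCA1-positive cells with few GPM6A-positive ones. A substantial GPM6A population means that batch's IL-6 must be reported as coming from a mixed culture. Run one aged isolate first, and commit the remaining animals once its sorted slide shows little GPM6A beside a clearly stained positive control.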